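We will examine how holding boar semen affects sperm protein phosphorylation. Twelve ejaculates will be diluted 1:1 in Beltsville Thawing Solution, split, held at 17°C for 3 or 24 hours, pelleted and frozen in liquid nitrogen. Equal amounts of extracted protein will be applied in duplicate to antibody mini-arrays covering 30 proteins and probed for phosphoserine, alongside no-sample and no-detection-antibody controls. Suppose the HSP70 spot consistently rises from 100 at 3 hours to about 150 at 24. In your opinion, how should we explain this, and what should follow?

The spot reports phosphoserine on whatever the HSP70 antibody captures, so I would first ask whether you are simply capturing more HSP70. That would take about 50% more protein, or a still larger increase if the capture antibody is nearing saturation. Mature sperm have essentially no nuclear transcription or cytoplasmic translation, so synthesis cannot plausibly supply it. Changed extractability or adsorption from seminal plasma could contribute, but enrichment through loss of other proteins would require about a third of the total to disappear, and should lift other spots too. By comparison, kinases and phosphatases act within minutes. Even slowed roughly fourfold at 17°C, they have ample time in 21 hours.

HSP70 also binds other proteins, and your blanks cannot reveal phosphorylated passengers. If, for illustration, 10% of HSP70 carried a detectable phosphoserine, five extra phosphorylated partners per hundred molecules would explain the rise. That is feasible, although they would have to survive detergent, hours of incubation and washing, whereas many client interactions turn over in seconds to minutes. I rank this second, but it deserves a direct check.

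Fuel exhaustion is unlikely. The diluted extender supplies roughly 100 mM glucose, against consumption of perhaps a few to ten millimolar per day at this temperature. Starvation would also tend to lower phosphorylation broadly.

I would therefore report a 50% rise in HSP70-associated phosphoserine, most likely reflecting increased serine phosphorylation of existing HSP70 during holding. To confirm it, denature extracts containing phosphatase inhibitors, dilute them, immunoprecipitate HSP70, and blot for phosphoserine and total HSP70, including a phosphatase-treated control. A higher ratio at 70 kDa would support the assignment, and mass spectrometry could identify the isoform and sites. Then compare post-thaw viability and motility in properly cryopreserved portions of the same ejaculates, since the array alone cannot show that the change is protective.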